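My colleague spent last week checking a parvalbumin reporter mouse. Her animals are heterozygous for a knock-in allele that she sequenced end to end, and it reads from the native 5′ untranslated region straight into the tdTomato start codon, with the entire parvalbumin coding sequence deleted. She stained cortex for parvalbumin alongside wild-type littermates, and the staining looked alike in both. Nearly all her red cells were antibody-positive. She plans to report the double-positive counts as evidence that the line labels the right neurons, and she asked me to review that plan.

Her plan is sound, and she should report the counts.

Co-staining becomes circular when a reporter keeps an in-frame piece of the native protein and the antibody binds that piece. Every reporter cell then stains, whether or not it makes the real protein. This can happen even when a construct is described as a clean replacement, so a map alone would not have settled the matter.

She has the actual sequence, however, and it leaves no parvalbumin residues to attach to tdTomato. The parvalbumin she detects must come from the intact allele. The matching appearance of her wild-type sections agrees with this. She has no need to express the reporter in cultured cells or to bring in a substitute marker.

She should score each channel separately in single confocal planes, including dimly stained cells. Dividing double-positive cells by all tdTomato cells gives the fraction of labeled neurons that contain parvalbumin. Dividing them by all parvalbumin cells gives the fraction of the target population that the line captures. Both values belong in her report, calculated for each animal.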